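A tube of bifidobacteria given 2% of a milk sugar can end up less cloudy than one given 0.6%. The reason is unknown, but anyone who tests only the richer medium may label a good grower as a middling one.

Microbes engineered to make an alcohol from an acid invite another misreading. Leftover acid suggests that the first enzyme is too slow, yet a slower version can leave less acid and make more alcohol in a fermenter, possibly because less reactive intermediate accumulates. In both fields, too much can look like too little.

Exercise.

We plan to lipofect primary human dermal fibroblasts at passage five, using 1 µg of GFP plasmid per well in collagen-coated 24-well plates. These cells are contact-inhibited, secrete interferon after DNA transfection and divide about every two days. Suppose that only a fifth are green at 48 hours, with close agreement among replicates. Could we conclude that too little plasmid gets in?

Solution. The inference takes a low output at a single high input as proof of shortage. Wherever output rises and then falls, the same low value can occur on either slope, and replication cannot tell them apart. The plasmid matches the sugar or the enzyme activity, while dark cells are as ambiguous as leftover acid. Since these fibroblasts react to DNA, they might contain plenty and express little. Blaming uptake would be premature, and could prompt a harmful increase in dose.

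Standard doses do overshoot in the PC-3 prostate line, where 0.1 µg gives more positive cells than 1 µg with the same lipid, probably because of innate DNA sensing. Whether fibroblasts follow suit needs testing. Set up 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, hold the lipid volume constant, and add no carrier. Measure positive fraction and viable count at 24 and 48 hours. If the fraction climbs as DNA falls, use the lowest dose that keeps the full gain, which could reflect either weaker defences or better delivery at the higher lipid-to-DNA ratio.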